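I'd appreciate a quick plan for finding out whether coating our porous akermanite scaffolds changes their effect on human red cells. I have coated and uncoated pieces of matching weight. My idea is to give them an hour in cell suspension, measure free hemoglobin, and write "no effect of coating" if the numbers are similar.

Wait for a 24-hour result before writing that. These scaffolds can be indistinguishable after an hour, then show anything from barely detectable lysis to about a third of the cells a day later, according to coating.

Run one set of triplicates for 1 hour and another for 24 hours at 37 °C. Give each set untreated cells, water-lysed cells and cell-free scaffold blanks. After blank subtraction, percent lysis is 100 × (sample − untreated)/(water-lysed − untreated), using that set's controls. Publish both values, and judge the coating by the later one.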